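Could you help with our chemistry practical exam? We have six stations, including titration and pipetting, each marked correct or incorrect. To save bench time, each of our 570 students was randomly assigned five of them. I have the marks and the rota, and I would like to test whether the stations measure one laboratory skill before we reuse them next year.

Most people would first award the likelier mark at each student's unvisited station. Such marks are too predictable, and even with a random rota and a fresh fit, they can make a sound exam fail testing.

Instead, code those stations as missing, estimate a Rasch model by marginal maximum likelihood, and assess fit using earned marks only. If a full grid is essential, draw successes with probability 1/(1 + exp(difficulty − ability)). Evidence for rotas like yours is thin, so check the false rejection rate on simulated exams before replacing any station.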